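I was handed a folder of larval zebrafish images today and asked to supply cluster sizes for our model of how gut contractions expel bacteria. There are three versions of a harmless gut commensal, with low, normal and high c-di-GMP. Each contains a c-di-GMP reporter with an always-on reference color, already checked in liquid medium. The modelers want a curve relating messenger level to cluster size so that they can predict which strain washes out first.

Both axes of that curve would depend on one construct, and the high strain expresses it most. If it interferes with clumping inside the fish, I would feed the model undersized clusters paired with readings from disturbed cells. The predicted washout order could flip. The liquid check cannot exclude this, and segmenting on the reference color would just outline the same altered clusters.

So I need new fish before I fit anything. I'll request each strain with only constitutive GFP, alongside separate reporter groups at the same dose and imaging time. Most larvae should go to GFP, since those will supply all sizes and counts, zeros included.

I don't know that this reporter does harm, as the evidence is slight and comes from another host. Comparing area, number and compactness between versions, high strain first, will tell me. Constitutive mCherry can settle any disagreement.

Strains that match get a background-subtracted responsive-to-reference ratio. Any that fails keeps its GFP sizes in the washout model but stays off the curve, with its gut c-di-GMP marked unknown.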